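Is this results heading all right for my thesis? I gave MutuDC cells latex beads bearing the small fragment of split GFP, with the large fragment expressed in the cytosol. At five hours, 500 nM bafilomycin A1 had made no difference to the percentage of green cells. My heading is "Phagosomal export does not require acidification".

That heading could mistake a need for mild acidity for no need at all. Dendritic cell phagosomes can acidify slightly at 500 nM, allowing export that ammonium chloride abolishes. Reports conflict, so test your line.

Follow matched pHrodo beads over all five hours and calculate (drug − start)/(vehicle − start). A value clearly above zero indicates leftover acidification. Repeat the export assay, adding an arm kept in just enough ammonium chloride to flatten that signal, and check that GFP still assembles. Interpret a block cautiously, because the base also affects trafficking. Meanwhile, write "Export does not appear to require strong acidification".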